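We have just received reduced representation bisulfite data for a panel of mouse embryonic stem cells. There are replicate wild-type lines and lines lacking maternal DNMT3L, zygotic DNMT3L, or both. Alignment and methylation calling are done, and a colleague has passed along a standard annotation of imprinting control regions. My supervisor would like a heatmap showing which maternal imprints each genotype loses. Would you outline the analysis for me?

Your heatmap will depend on which CpGs represent each row, so settle that from the data first. Annotated limits sometimes cut through the real imprinted region. Because this assay reads small patches, accepting only annotated positions can remove most of the evidence at a well-sequenced locus.

Begin with a genome-wide comparison against wild type. Require a depth of 20 in all samples, and flag differences of 25 percentage points or more at q ≤ 0.01.

Next, make a positional plot for every locus showing flagged and unflagged CpGs. Cover the annotated pieces, everything between them, and 1–2 kb in each direction. Record how many sites were tested and how many lost methylation in each zone. Spend most of your effort on these plots.

Read them using wild type and the maternal-only mutant. An imprint appears as approximately half methylation in the former and very little in the latter. Zygotic DNMT3L loss spares these control regions but moderately reduces methylation at many other sites, making the combined mutant a less specific guide.

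Where that signature fills a gap, treat the pieces as one interval. Where it runs over an edge in the replicates, reset the edge at the last CpG showing it. End there even if you suspect it continues into unsequenced DNA. Expect most annotations to stand, and avoid enlarging them all, which would dilute the scores.

Now hold the intervals constant across genotypes. Each heatmap cell is the mean of 100 × methylated reads / total reads over all CpGs passing the depth filter, flagged or otherwise. Wild type should still be close to 50%, with newly included sites resembling those at undisputed regions. Grey out loci whose controls lack the imprint, or whose gaps and surroundings also lack coverage.

Finally, list each adjustment with both sets of scores and site counts. These are working boundaries, based on a practice demonstrated at few loci. Drawing them from the samples you score can magnify loss, so seek allele-specific or independent confirmation for the important ones.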